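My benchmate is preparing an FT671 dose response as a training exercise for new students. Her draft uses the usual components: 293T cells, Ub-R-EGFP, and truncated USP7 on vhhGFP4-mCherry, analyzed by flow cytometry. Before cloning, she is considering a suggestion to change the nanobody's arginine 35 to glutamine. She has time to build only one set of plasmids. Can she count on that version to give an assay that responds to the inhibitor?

Yes. In this combination of enzyme, reporter and cells, R35Q restores the inhibitor response. Without it, FT671 can look nearly inactive, and even a catalytically dead fusion can hold GFP close to the active level, above the nanobody-only control. Exactly how tight binding does this is unresolved, but the remedy is established here. With a different binder, she would first have to see whether the problem existed.

She should expect to give up about half the active fusion's stabilizing activity. She should also resist adding E103Q for good measure, because the two mutations together eliminate the benefit of recruitment.

Her draft still needs its controls. The plasmid set should contain active, dead and no-enzyme R35Q versions, plus mCherry alone. The dose series should include 10 μM FT671 for at least 16 hours, with GFP compared at equal mCherry 24 hours after transfection. A poor response despite a dark dead fusion would call for checking exposure and trying lower expression.

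She should spend her one round of cloning on the R35Q set.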